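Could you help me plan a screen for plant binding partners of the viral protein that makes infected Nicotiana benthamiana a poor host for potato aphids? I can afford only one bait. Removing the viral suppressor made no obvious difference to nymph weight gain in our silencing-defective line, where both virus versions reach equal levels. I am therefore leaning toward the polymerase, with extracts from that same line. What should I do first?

First establish why the nymphs are small, because your line could swap deterrence for toxicity without changing their weights. Compare both viruses with mocks in defective and normal plants, using electrical feeding recordings and regrowth on healthy normal plants. Reduced phloem intake with recovery signals deterrence, while normal or greater intake without recovery signals toxicity. Other outcomes settle nothing. Rule out the suppressor as a required trigger only if its deletion, at restored titer, reproduces the mechanism of ordinary infection. Before committing to polymerase, test the proteins singly and in pairs. If intact virus behaves differently in your line, make extracts from normal plants.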